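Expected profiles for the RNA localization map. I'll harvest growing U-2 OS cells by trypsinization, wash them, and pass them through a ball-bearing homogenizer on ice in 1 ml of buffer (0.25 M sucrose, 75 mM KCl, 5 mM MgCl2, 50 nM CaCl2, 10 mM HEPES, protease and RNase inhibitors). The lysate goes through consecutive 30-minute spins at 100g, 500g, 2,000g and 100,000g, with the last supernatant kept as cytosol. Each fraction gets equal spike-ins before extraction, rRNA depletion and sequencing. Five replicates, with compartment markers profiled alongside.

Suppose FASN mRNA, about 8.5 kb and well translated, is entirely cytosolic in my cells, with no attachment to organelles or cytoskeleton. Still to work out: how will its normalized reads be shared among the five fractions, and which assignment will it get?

Differential centrifugation sorts particles by sedimentation rate, so a large free complex can pellet alongside membranes. Cold buffer with 5 mM magnesium and RNase inhibitor preserves polysomes. A well-translated FASN message, with about 7.5 kb of coding sequence, should carry a few tens of ribosomes and sediment at several hundred S. In a 1 ml sample with a short path, 30 minutes at 100,000g is enough to pellet most particles of that size, whereas 2,000g barely moves them.

Most spike-normalized FASN reads should therefore be in the 100,000g pellet. The three slow pellets will contain small amounts from unbroken cells and carryover, and the final supernatant will hold a minority, mainly untranslated, lightly loaded or broken copies.

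Assigned by fraction name, FASN will be wrongly called microsomal or light membrane. Soluble protein markers will stay in the supernatant and will not reveal the error. I should compare it with well-translated cytosolic mRNAs of similar length, and use membrane flotation to distinguish free polysomes from membrane-bound ones in that pellet.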